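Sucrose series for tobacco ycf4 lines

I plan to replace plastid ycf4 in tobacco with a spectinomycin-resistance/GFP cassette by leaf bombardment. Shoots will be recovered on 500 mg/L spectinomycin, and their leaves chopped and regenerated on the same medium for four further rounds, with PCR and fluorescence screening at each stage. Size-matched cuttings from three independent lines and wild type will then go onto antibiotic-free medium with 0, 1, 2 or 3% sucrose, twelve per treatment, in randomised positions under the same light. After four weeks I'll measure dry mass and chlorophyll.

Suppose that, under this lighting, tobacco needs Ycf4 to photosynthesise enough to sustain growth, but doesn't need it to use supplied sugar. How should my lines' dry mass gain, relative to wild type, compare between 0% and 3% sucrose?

Let's start with where each plant gets its carbon. At 0% sucrose, new dry mass has to come essentially from photosynthesis, which wild type can manage and, on our assumption, the knockout cannot. At 3%, both have sugar they can use.

First we should ask whether we really have knockouts. A tobacco cell carries thousands of plastid genomes, and GFP only tells us that some are transformed. To erase the contrast, enough wild-type copies would have to survive to restore photosynthesis once we remove spectinomycin. But on the usual sucrose-containing regeneration medium, cells can do without Ycf4, so little favours keeping it, and four further rounds should ordinarily clear it. Provided our PCR looks for the intact gene as well as the cassette, this is unlikely to change the result.

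Next, the cuttings bring stored sugar and starch with them. Could that disguise the defect? Reserves might support a new leaf or a few roots, but moving carbon around adds no dry mass, and respiration steadily spends it. Over four weeks, that should matter little beside wild-type growth. We do want starting dry masses from spare cuttings of each genotype, since equal size needn't mean equal mass.

So we expect the lines' gain relative to wild type to be much lower at 0% than at 3%. Without sucrose it should be near zero, or slightly negative. With 3% they should grow substantially and narrow the gap, though probably without closing it, because wild type gets both sugar and photosynthate.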